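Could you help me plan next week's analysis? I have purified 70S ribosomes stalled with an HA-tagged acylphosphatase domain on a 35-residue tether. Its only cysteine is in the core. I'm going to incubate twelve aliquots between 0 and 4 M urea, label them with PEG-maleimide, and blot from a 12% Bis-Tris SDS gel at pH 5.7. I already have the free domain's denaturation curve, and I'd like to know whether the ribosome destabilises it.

Peptidyl-tRNA does not always run at one height on these gels. Despite SDS, it can migrate faster after incubation at intermediate urea concentrations, which can look like clipping or an unfolding transition. This is documented for only one protein system, so map it in yours first.

Run your twelve concentrations without label. After incubation, treat half of each sample with RNase A and load both halves. A level row of free chains shows that any dip depends on the tRNA. If differences remain, check for incomplete digestion, proteolysis or gel distortion.

Next, equilibrate for at least two hours at 10 °C, label with 2 mM PEG-maleimide for ten minutes and quench with excess DTT. Box each lane individually, since fixed boxes could miss shifted signal, and calculate f = labelled/(labelled + unlabelled) from unsaturated bands.

Fit f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT], for baseline a, amplitude b and midpoint C. Assume the free domain's m, and exclude points above about 3 M unless you verify ribosome integrity. Compare mC with the free domain's unfolding free energy.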